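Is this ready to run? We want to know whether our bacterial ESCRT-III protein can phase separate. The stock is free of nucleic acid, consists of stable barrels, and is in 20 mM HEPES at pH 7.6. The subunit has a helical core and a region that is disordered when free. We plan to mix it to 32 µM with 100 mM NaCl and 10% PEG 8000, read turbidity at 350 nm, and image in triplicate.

Many reviewers would ask whether contaminating RNA might drive the result, but your stock has none.

My concern is that the region of interest is described in one state and will be tested in another. A chain that is floppy on its own can become ordered and engaged when it joins a complex. That probably removes its ability to form a loose, liquid network, and crowding aggregates the complexes instead. Expect your barrels to give three cloudy tubes of irregular clumps, which you might take as reproducible evidence that the protein cannot condense.

Add a disassembly step before you run it. Check by light scattering and circular dichroism that 3 M urea breaks up your barrels and leaves the core folded, and use less if less suffices. For 3 M, prepare 64 µM protein in 4 M urea, and only then add the same volume of 20% PEG, 200 mM NaCl and 2 M urea, all buffered. The urea in that second solution matters, since without it you would fall to 2 M.

Keep your original mixture for comparison, along with protein in buffer alone and in urea alone, and let the images decide what has formed. Finally, put an assembly-defective mutant through PEG and salt without urea. Droplets there would indicate that dissociation, rather than denaturation, permits condensation.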